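A bacterium that appears only after a gut sample is sorted looks like something to delete. But sorting with a sugar-binding protein concentrates cells that bind it, including some previously too scarce to detect. Deleting the newcomers can delete discoveries.

Cell biologists face a similar temptation with claudin-23, a protein that can appear on blots at several times its predicted size, probably because its molecules cling together. Dismiss that band and the protein seems missing. Each time, a description of the usual case has become an entrance requirement.

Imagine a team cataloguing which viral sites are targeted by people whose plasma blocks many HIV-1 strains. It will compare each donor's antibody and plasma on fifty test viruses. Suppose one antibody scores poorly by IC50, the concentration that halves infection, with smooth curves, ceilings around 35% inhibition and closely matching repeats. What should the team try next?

Here too, a conventional definition decides what exists, and unconventional positives go uncounted. Partly blocked viruses are this catalogue's scarce bacteria and misplaced bands. Recorded as resistant, they could get the donor's true target crossed off.

An antibody can recognise that target without ever halving infection by most strains. The team should rescore all fifty at IC20, the concentration cutting infection by a fifth. Support for that cutoff is limited, so an unrelated antibody must score nothing and weak ones must stay narrow. A shared target should then show itself: viruses with the lowest IC20 should be those whose infection the plasma halves at the greatest dilution.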